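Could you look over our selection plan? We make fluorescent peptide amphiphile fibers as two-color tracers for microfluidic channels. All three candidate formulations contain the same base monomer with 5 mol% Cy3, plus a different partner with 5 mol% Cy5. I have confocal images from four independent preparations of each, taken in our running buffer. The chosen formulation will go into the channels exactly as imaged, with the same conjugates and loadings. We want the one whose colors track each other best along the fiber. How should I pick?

The natural first choice is to compare mean cross-correlation per fiber, and here that is right.

It becomes unreliable when tagged fibers stand in for untagged ones. Which monomer carries Cy3 and which carries Cy5 can change the correlation, so that kind of question calls for both assignments and label-free measurements. Your tracers, however, will be used exactly as imaged. Whatever the dyes do to assembly is part of the product you are choosing.

1. Register the channels, subtract background and correct for bleed-through using single-color samples.
2. Trace isolated fibers and extract the two intensity profiles, G and R.
3. Subtract each profile's mean to obtain g and r, then calculate C = Σgr/√(Σg² × Σr²) for each fiber.
4. Average within each preparation, and estimate uncertainty from the four preparation means.
5. Choose the highest-scoring formulation, checking that it does not hide many patchy or single-color fibers. Treat differences within the uncertainty as ties.

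You need no reversed conjugates. Report the result as a property of these three fluorescent formulations.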